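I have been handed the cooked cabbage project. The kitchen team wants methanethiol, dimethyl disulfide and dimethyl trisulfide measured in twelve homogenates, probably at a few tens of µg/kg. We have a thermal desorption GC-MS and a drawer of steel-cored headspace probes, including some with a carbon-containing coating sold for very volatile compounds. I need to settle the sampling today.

Coating chemistry alone does not predict thiol recovery. Even those carbon-containing probes could miss methanethiol and inflate the polysulfides, possibly through oxidation on steel, though that is unproven. I will instead suspend a thin-film SPME device and one glass-jacketed PDMS stir bar above each unstirred homogenate for about 150 minutes at 40 °C, then desorb them together. The film supplies area and the bar adds capacity. Results vary between labs, so I must first spike cabbage with methanethiol alone near 10 µg/kg and check that it appears without the polysulfides rising.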